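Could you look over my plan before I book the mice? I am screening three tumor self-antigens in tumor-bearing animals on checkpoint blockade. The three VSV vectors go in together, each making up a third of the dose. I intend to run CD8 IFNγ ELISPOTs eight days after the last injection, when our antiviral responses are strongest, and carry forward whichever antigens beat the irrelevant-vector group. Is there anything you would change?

Add a cohort about 30 days after the last injection, with its own matched vector and blockade-only controls, and make your selection there. CD8 responses to self-antigens can build for weeks beyond the antiviral peak. At a third of the dose, an immunogenic candidate could look blank on day 8 and be positive at a month, so reject nothing on the early plates. Retest remaining negatives individually at full dose, also late. The best day is uncertain because the evidence is sparse, so extend the wait if your counts are borderline and rising.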